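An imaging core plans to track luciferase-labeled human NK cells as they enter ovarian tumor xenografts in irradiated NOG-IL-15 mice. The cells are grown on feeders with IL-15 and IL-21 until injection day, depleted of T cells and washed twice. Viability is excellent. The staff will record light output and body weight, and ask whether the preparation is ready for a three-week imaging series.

**1. What could interrupt the series early?**

The mice may lose weight in the first two days, drastically with certain donors. The likely reason is the cells' intense activation, and irradiation worsens the effect. Rinsing does not switch that state off, while T-cell depletion guards against later graft-versus-host disease.

**2. How should the preparation change?**

The cells should spend their final two to four days without cytokines. Start by washing them and culturing for 48 hours at one million per mL in RPMI with 10% serum, allowing spare cells for losses. CD69 should decline without a decline in viability, CD16, NKp46 or NKG2D. Wash again and inject ten million intravenously. Their survival then depends on the recipients' human IL-15.

**3. How can the core tell that it worked?**

The approach has had little testing, so each donor's labeled cells need a pilot in irradiated mice, with baseline and daily weights and approved humane endpoints. Weight should hold, plasma human IFN-γ should be minimal, and CD45⁺CD56⁺ human cells should remain at three weeks. Continued weight loss calls for the full four days or another donor.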